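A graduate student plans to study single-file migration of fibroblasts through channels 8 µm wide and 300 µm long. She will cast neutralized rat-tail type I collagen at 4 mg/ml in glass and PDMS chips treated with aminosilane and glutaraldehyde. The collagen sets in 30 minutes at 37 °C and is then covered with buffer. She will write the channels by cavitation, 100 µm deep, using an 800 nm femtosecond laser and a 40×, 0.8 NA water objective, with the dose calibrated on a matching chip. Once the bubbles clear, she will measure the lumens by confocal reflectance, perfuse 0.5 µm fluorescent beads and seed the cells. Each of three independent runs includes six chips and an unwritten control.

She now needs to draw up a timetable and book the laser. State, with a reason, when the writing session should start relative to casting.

A cavitation bubble makes a channel largely by pushing collagen fibrils aside and packing them into a wall. The final width therefore depends on how the network yields and recoils, as well as on the laser dose. For a lumen of 8 µm, a change of a few micrometres can decide whether a fibroblast's nucleus passes easily or sticks, so the timetable must deliver gels in a consistent mechanical state.

Does setting for 30 minutes achieve that? It shows that a network spans the chamber, but fibrils can continue to grow and strengthen their connections afterwards. Acid-extracted rat-tail collagen also usually retains its telopeptides, whose natural aldehydes slowly form crosslinks once the molecules have assembled. Meanwhile, the buffer that keeps the gel wet exchanges salts with it and shifts its pH, both of which affect how fibrils hold together. We should expect a freshly set gel to keep changing, possibly for hours.

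Glutaraldehyde might seem another reason to wait, since it can stiffen collagen and harm cells. On normally rinsed chips, however, it is bound to the surfaces and should have little influence 100 µm into the gel. Lingering bubbles could exaggerate the lumens, but she measures only after they clear, and bead perfusion will show whether a dark track in reflectance is really open.

Now consider the calibration. If she begins immediately, she might choose the dose on a gel 40 minutes old and write the sixth chip when it is three hours old. The same dose could then leave different widths and differently compacted walls. Reflectance would reveal the width differences only after the chips were used, and the unwritten control would say nothing about them. By the next day, those same few hours should matter much less. This reasoning is fairly secure, although it cannot tell us the shortest adequate wait.

She should cast the day before and book the laser for about 24 hours after casting, keeping the gels under buffer at 37 °C. The calibration chip should be cast with the others, and the interval kept the same in all three runs.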